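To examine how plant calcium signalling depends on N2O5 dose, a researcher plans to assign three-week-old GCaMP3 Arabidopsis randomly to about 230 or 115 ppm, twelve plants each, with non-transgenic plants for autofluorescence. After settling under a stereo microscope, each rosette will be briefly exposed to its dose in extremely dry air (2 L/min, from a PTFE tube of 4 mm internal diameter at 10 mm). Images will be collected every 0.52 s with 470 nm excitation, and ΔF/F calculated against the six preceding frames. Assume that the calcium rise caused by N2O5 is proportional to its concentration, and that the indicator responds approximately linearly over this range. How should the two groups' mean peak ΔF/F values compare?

I'll follow the N2O5 from the tube to the image. In extremely dry air and PTFE, little should hydrolyse on the way. Two litres per minute through a 4 mm bore gives about 2.7 m/s, so the gas crosses the 10 mm gap in roughly 4 ms, with little time to mix with humid room air. Some flows past the rosette and some reacts at the leaf, largely forming nitric acid. Those fractions should be similar at both concentrations, preserving the twofold difference in delivered dose.

The carrier arrives too, and I wonder whether it raises calcium itself, since plants can respond to wind and water loss. A shared response would add to both peaks and compress their ratio. To bring it from 2 down to 1.5, the air response would need to equal the whole response to 115 ppm. The jet's dynamic pressure is only about 4 Pa, and its total force roughly 0.1 mN, which amounts to a light breeze on a low rosette. A brief exposure should also remove little water through the cuticle and stomata. A small transient is possible, but I would not expect it to rival a reactive gas at over 100 ppm. A few air-only exposures would confirm that, which the non-transgenic plants cannot do.

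Next, calcium becomes GCaMP3 fluorescence, which I am taking as approximately linear. Frames every 0.52 s should capture peaks that develop over seconds or longer, and the six preceding frames provide about three seconds of settled baseline. Autofluorescence left in that baseline would shrink ΔF/F, but by a similar factor in both randomised groups, and the non-transgenic plants allow it to be subtracted.

I expect the 230 ppm group's mean peak ΔF/F to be about twice that of the 115 ppm group.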